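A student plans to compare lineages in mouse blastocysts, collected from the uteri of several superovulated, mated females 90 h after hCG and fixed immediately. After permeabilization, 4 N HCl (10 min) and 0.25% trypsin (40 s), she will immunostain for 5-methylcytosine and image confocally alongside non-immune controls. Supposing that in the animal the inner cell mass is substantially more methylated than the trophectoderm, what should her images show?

The images will reflect the state in the animal provided that the embryos retain their methylation pattern and the antibody reports it comparably in both lineages. Fertilization in vitro and extended culture can alter methylation, and could in principle blur a lineage difference. These embryos, however, develop in the mother and are fixed on collection, so that mechanism has no opportunity to act. Superovulation can affect methylation at some loci, but it is unlikely to erase or reverse a substantial global difference between lineages.

Epitope access also deserves consideration. Methylcytosine is hidden in duplex DNA and can remain masked by bound proteins after acid treatment, so unequal masking could distort the comparison. The protocol addresses both barriers, with HCl denaturing the DNA and brief trypsin digestion removing masking protein. Non-immune controls establish background rather than equal access, but there is little reason to expect enough residual masking to conceal a large difference.

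Finally, the inner cell mass lies beneath the trophectoderm, where antibody penetration and confocal signal may be somewhat lower. A blastocyst at 90 hours after hCG is only about 100 μm across and contains a few dozen cells. Once it is permeabilized, those losses should be modest, and comparing nuclei at similar depths reduces the optical bias further.

Her images should therefore show distinctly brighter nuclear 5-methylcytosine staining in the clustered inner cell mass than in the surrounding trophectoderm, with little nuclear signal in the non-immune controls. Both lineages may show bright heterochromatic foci, and the trophectoderm should be dimmer rather than blank. Background-corrected nuclear intensities, compared within each embryo, should give the correct direction of the difference, although their ratio will not be an exact measure of methylcytosine content.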